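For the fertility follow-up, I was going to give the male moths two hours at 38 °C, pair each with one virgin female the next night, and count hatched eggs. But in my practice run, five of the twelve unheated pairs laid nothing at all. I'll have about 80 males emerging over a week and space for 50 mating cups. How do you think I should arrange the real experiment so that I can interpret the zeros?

I'd confirm mating in every pair, because zeros can mean no mating, male infertility or a female that won't lay.

1. Run 25 heated and 25 sham-handled males, randomised within emergence day and treated at the same age. Use early spares to check mating conditions, and record heat deaths.
2. Give pairs two or three nights with sugar solution, a laying surface and proper darkness, using females of similar age.
3. Keep females laying for five more days, then dissect for spermatophores and stored sperm.
4. Analyse mating, laying among mated females, and hatch proportion separately, with males as replicates.

No spermatophore indicates failed mating, while one without stored sperm suggests failed transfer or storage. Sperm without eggs points towards the female or cup, unless that's commoner after heating.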